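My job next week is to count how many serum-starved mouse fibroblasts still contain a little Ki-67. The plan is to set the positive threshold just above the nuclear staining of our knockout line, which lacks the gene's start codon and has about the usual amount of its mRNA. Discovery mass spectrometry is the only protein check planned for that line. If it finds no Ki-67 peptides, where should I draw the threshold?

Mouse cells that keep their Ki-67 mRNA after losing the start codon can still make a little real protein, even when mass spectrometry finds none. A threshold based on our knockout could therefore discard the very cells I am supposed to count. I have to treat its faint staining as unresolved. For a blank, I need an independent line with the whole coding region deleted, checked at the locus and shown to lack transcript and protein. I will stain that null beside the starved cells, image everything identically, and set the threshold from the null.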